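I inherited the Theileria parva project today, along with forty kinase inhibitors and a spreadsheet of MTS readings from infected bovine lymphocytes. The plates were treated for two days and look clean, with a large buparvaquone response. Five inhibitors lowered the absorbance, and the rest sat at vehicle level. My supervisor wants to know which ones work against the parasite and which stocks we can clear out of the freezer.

I should keep every stock and count parasites under all forty inhibitors. MTS tells me how the lymphocytes are doing, and they can grow normally for days with a parasite reduction rivalling buparvaquone's. That leaves thirty-five compounds undetermined, while the other five might just be toxic. There is too little evidence to say how often activity is missed this way, so I have to look.

I'll use 10 µM for 48 hours, with vehicle and 50 ng/mL buparvaquone, on three separate occasions. I need DAPI, anti-H3K18me1 and preferably a schizont surface antibody, so that I can tell a shrinking parasite from a fading nuclear mark. Each time, I'll tally host cells and score parasite nuclei in 50 or more cells per condition.

My score will be 1 − (mean nuclei per cell with inhibitor / mean with vehicle), with the cutoff three standard deviations from vehicle. Host counts will only sort the hits afterward. Normal numbers mean host-sparing, and low numbers mean a toxicity check on uninfected cells. Then I'll confirm with lower doses and another infected line.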